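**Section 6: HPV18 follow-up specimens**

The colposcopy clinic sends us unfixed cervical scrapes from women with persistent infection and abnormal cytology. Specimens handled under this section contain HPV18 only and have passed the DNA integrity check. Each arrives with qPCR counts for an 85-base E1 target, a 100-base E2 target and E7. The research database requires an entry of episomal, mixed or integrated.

The supplied E1 and E2 targets watch just 185 bases and neither late gene, so breaks elsewhere go unseen.

1. Quantify five 1–2 kb amplicons spanning E1 through L1, because only an interrupted amplicon loses signal.
2. Give each its own standard curve, because efficiencies differ.
3. Divide by a similarly long E6/E7 reference, which integration usually spares.
4. Use the minimum ratio, since averages hide single breaks. Provisionally enter integrated below 0.1, mixed at 0.1–0.9 and otherwise presumed episomal.
5. Flag high-load negatives, because plentiful episomes conceal integrants.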